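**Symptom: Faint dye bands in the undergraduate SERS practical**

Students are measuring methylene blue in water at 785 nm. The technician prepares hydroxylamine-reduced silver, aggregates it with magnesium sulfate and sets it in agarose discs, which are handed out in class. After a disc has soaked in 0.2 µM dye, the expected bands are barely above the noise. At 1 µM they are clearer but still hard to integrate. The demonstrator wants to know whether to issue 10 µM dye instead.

**Action:** Raise the concentration as proposed. A stronger solution can backfire when a cationic analyte itself aggregates freely suspended silver, since an excess can produce poorly enhancing clusters and cut the signal severalfold. In these discs, the clusters were formed and locked in the gel before they met any dye, so the dye cannot determine how they assemble. Faint bands that grow with concentration can be read in the ordinary way, as low surface coverage. Soak fresh discs in 10 µM dye, give each the same time and include a dye-free blank.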